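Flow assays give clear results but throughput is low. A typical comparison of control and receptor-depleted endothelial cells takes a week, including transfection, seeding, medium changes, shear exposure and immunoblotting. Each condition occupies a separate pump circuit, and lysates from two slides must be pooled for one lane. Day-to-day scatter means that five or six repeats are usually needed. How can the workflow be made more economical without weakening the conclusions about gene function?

I would shrink the readout first, since pooling doubles your slide use.

1. Lyse one slide in 30 to 50 µL of hot sample buffer and use narrow wells with multiplexed fluorescent detection. Alternatively, quantify nuclear translocation by immunostaining, validated once against your blot.
2. Connect control and depleted slides in series, checking the flow rate. Keep circuits separate if secreted factors matter.
3. Reduce scatter with one frozen cell bank and serum lot, and analyze with day as a blocking factor.
4. Stagger transfections to fit two independent runs into each week.
5. Screen conditions in six-well plates on an orbital shaker, reserving pumps for confirmation.

Keep the second siRNA or rescue, and include one sustained run in complete medium, because brief, starved assays can exaggerate a receptor's importance.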